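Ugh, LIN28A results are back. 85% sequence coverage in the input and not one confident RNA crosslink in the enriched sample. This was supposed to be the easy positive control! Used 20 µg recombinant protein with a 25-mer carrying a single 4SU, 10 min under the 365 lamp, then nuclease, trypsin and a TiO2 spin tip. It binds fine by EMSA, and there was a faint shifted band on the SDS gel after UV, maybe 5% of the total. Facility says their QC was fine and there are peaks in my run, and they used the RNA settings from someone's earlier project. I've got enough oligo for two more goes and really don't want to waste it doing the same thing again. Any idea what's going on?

My best bet is the borrowed search settings, so save your oligo until the data have been searched again. 4SU crosslinks commonly lose H2S (33.988 Da), and a search for ordinary UV crosslinks can miss them. Ask for 4SU adducts with and without that loss, one to four nucleotides, ends matching your nuclease, three missed cleavages and your exact construct. If you used P1, include the single nucleotide minus H2S with two phosphates (+385.9916 Da) as well as one (+306.0253 Da). The diphosphate can be the commonest adduct even though P1 leaves monophosphates.

Have the facility also look for RNA marker ions in the fragment spectra. Plenty of unassigned peptide spectra carrying them would point to the search or to incomplete RNA digestion. If long adducts turn up, digest with benzonase plus P1.

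Next, the peptide itself may be awkward. One 4SU may give just one or two sites, possibly in your missing 15%. LIN28A's basic regions give tiny tryptic peptides, so try chymotrypsin. Make cysteine alkylation variable too, since the zinc knuckle cysteines could crosslink.

Finally, the tip may have lost them, so run any saved flow-through. Your 5% is about 1 µg of crosslinked protein, which should be ample if the band is RNA-dependent.

If reanalysis finds nothing, keep the irradiation unchanged and split one reaction between trypsin and chymotrypsin, with small no-UV and no-RNA gel controls. Desalt before TiO2, since free nucleotides compete, and run 10% unenriched. Meanwhile, you can rehearse the workflow with cheap unmodified RNA at 254 nm.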